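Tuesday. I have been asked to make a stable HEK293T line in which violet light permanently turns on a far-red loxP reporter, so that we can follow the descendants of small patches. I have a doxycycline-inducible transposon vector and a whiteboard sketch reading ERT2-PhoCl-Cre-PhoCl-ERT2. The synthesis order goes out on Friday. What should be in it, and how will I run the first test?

The sketch looks tight, but I should count the cuts. Cre stays anchored until both PhoCl modules separate, and separation is incomplete. In a stable inducible line, I could get good photoconversion and no recombination. Simply dropping one side would leave a single ERT2, which leaks heavily.

So I will order Cre-PhoCl-ERT2-linker-ERT2, with a glycine-serine linker of about seven residues. That keeps two anchors and sheds both in one cut. I also want full-length Cre with nothing ahead of it. The evidence is thin, and a shortened N-terminus might also explain why the flanked form fails.

It will still leak somewhat, so expression must be low and brief. I will sort on induced green fluorescence before adding the reporter, titrate 2-10 nM doxycycline for 24 hours, wash, and illuminate straight away at 405 nm.

After five to six days, I will count switched cells in untreated, light-only, doxycycline-only and doubly treated wells. Only extra switching above doxycycline alone will convince me that the light works.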